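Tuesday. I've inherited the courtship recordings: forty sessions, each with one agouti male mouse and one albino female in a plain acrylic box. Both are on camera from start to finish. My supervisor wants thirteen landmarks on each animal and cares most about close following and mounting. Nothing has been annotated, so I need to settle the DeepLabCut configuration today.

My reflex is a multi-animal project. But it must decide which detections form which body, and mounting is exactly when it would drop points or exchange the pair. I couldn't expect to label my way out of that.

What do I have going for me? It's always two mice, and their coats differ. So I can set `multianimal=False` and list 26 parts, `male_nose`, `female_nose` and so forth, with two separate skeletons. Each name then gets a position in every frame.

I'll label both animals, favor contact frames, and grow the set by about 200 until held-out scores stall.

The price is that it will guess when her back is under him. I'll flag leaps and strange body lengths, and keep separate counts for wrong place, wrong part and wrong mouse.

I also shouldn't assume a win, since this hasn't been widely tested. I'll reserve hand-labeled scenes of them together and apart. My deciding score will be points with the right mouse and part, within 5 mm, divided by everything I labeled. Dividing by predictions would reward skipping the mounts.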